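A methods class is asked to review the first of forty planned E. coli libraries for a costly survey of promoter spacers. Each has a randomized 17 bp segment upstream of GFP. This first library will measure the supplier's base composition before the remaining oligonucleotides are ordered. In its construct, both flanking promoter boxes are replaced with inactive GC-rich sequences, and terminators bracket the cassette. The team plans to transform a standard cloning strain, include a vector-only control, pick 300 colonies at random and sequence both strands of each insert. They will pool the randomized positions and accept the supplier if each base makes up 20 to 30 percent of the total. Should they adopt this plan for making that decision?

The plan depends on whether the inserts recovered in colonies fairly represent what the supplier made. The most serious way that could fail is selection during cloning. In a working promoter, spacer sequence affects expression, and costly GFP production could remove some variants, making a biological bias look like a synthesis fault. Here, though, both boxes are inactive, so there is no functioning promoter for the spacer to tune. The terminators also limit transcription entering the cassette or escaping into the plasmid.

A random segment could occasionally create a promoter of its own, particularly if it is rich in A and T. To move the pooled composition by several percentage points, however, such inserts would have to be both common and harmful enough to prevent colony formation. That is improbable for a short segment in this insulated setting, and random picking avoids any preference for brightness or size.

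Empty vector and sequencing mistakes are also poor candidates. The vector-only control measures background, empty clones are obvious from their sequences, and reading both strands makes miscalls negligible against such a wide acceptance range.

That leaves sampling. Three hundred inserts give 5,100 randomized bases, so a base present at 25 percent has a standard error of about 0.6 percentage points. Each limit lies roughly eight standard errors away. A balanced supply would almost never fail, and one with a base at 33 percent would almost always be caught. Only a supplier very near a limit would give an uncertain verdict, as with any threshold.

Could pooling hide opposing biases at different positions? In principle it could, but randomized positions are ordinarily made with the same mixture and coupling cycle, so the main bias should recur along the segment. Pooling suits that error and matches the team's question about overall composition. The later, active libraries may experience selection, but that would say nothing about the supplier.

Yes, they should adopt the plan as written. I am confident that it is adequate for this purchasing decision.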